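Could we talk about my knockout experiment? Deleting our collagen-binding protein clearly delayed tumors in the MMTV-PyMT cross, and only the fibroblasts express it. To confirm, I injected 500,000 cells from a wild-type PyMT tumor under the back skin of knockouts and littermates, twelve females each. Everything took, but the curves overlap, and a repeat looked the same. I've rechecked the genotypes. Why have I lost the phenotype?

Most likely the transplant bypasses what your protein does. Back skin lacks mammary stroma, and 500,000 malignant cells may need little help.

1. The site is my first suspect, since losing a stromal protein can slow fat pad tumors without detectably affecting subcutaneous ones. To check yours, inject the fourth mammary fat pad, comparing 50,000 with 500,000 cells in both genotypes, with matched back skin groups alongside. Skip Matrigel, which can mask matrix effects, and score latency and growth.
2. You may have supplied wild-type fibroblasts, if the cells were freshly dissociated. Sort for EpCAM-positive cells first.
3. The protein may matter only in early progression. If fat pad growth also overlaps, transplant premalignant PyMT epithelium or compare early whole mounts from the cross.

First, stain your existing tumors for the protein. Absence in wild-type hosts points to the site, though presence doesn't rule it out. Signal in knockouts suggests donor cells are supplying it.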